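Dear colleague,

Calipers closed around a mouse's cheek can read 100 mm³ when there is almost no tumor, because the jaws also hold muscle. Repeating the reading preserves the error, whereas imaging helps separate growth from normal tissue. Any measurement that takes in its surroundings will flatter a small target. Keep that in mind for your project.

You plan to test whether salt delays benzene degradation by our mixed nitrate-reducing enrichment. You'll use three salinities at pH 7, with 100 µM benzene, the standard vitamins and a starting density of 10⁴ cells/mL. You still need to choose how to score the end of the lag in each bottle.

The convenient scores, growth and nitrite, take in everyone's activity, so they can be large while the activity you want is negligible. Benzene degradation is your tumor, and the rest of the community's respiration is the muscle. You would underestimate the lag and might describe the salt tolerance of the wrong organisms.

After such dilution, cells can flourish and release about 0.5 mM nitrite without consuming benzene, probably by feeding on vitamins. Nitrite accumulation then slackens as degradation gets going. Nor can you just subtract the background and apply the theoretical yield, which can understate later consumption three- to fivefold. Use gas chromatography on many replicates, with uninoculated and benzene-free controls at each salinity, and score the lag by the first sustained benzene loss relative to uninoculated bottles.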